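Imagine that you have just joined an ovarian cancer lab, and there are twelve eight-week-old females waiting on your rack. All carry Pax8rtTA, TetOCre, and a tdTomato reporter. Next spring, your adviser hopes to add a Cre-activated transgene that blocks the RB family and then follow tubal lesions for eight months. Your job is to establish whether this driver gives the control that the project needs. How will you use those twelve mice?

Most of you would compare Pax8-expressing organs with and without doxycycline. You would see a red oviduct after treatment and a dark one otherwise, and you would approve the line without ever opening the chest.

Yet in these mice, thymic epithelium recombines with no drug at all. Once you block the RB family in those cells, E2F is freed, Foxn1 rises, and they multiply, passing the change to every daughter. Your eight-month experiment could be over in around two, with the animals unable to breathe.

So begin by asking three questions. Where is the driver expressed? Where is it known to leak? Where would my mutation cause disease? Here your priorities become oviduct, ovary, and thymus, followed by uterus and kidney.

Next, put six mice on water containing 2 mg/mL doxycycline for two weeks, and keep six entirely unexposed. Harvest identical tissues from all twelve. The unexposed thymus is your most valuable sample, because label there cannot be blamed on induction.

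Cut thymic sections and stain for EpCAM or keratin. Your score is red epithelial cells over all epithelial cells. If you measure the whole organ, the thymocytes will bury the answer.

Then give each tissue its own verdict. The oviduct should depend on treatment, the ovarian surface should stay dark, and the thymus will probably be labeled either way. That last expectation rests on a thin literature, which is why you measure it yourself.

A labeled thymus, even one of ordinary size, calls for a pilot with the real transgene, both on and off doxycycline. Follow breathing, and check thymus weight and histology against Cre-negative littermates out to your intended endpoint. If it overgrows, changing the dose is useless. Settle for early lesions, validate something like an Ovgp1-based Cre, or place oviduct organoids recombined in culture into the ovarian fat pad.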